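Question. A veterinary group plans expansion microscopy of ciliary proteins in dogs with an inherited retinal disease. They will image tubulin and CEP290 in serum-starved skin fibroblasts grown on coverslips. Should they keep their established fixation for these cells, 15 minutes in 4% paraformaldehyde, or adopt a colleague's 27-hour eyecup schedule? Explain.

Model answer. Brief fixation followed by swelling is risky when a specimen contains fragile membrane assemblies, which may deform while sturdier parts survive. Dog photoreceptor outer segments suffer this way, probably because their membrane stacks are insufficiently stabilized. For them, 3 hours in 4% paraformaldehyde and 24 hours in 2% gives better preservation, without detectably reducing expansion or shifting ciliary proteins.

The species and disease make that precaution seem relevant, but the cells are fibroblasts. Their primary cilia carry no outer segment and no stack of discs, so the structure that long fixation protects is absent. Nor can cultured cells be assumed to tolerate long fixation as retina does. The group should keep its established 15 minutes, then anchor, gel, denature and stain as usual.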